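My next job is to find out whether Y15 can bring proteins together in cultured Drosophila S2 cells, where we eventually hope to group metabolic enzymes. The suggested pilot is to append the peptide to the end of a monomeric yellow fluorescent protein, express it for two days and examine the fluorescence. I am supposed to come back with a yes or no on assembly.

I will put Y15 first and assess it by anisotropy as well as appearance. The construct will run start, intact Y15, short glycine linker, yellow protein, HA, stop.

In HEK293 cells, superfolder GFP ending on this tag assembles poorly, and tagged monomeric Azami-Green clusters without showing spots. My host and cargo differ, so I need to check assembly here, but either effect could produce a false no.

My references will be untagged protein and a tag with proline substituted at its center. After subtracting untransfected S2 background from each polarization channel, I will calculate r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥) from the parallel and perpendicular intensities and the detector correction G.

Smooth fluorescence with r below the references indicates tiny clusters. Smooth fluorescence with unchanged r calls for checking the layout, expression and protein integrity. Co-precipitating two differently labeled fusions will provide confirmation, and a tagged tetrameric scaffold is worth trying later for visible granules.

I will report a confirmed drop in r as a yes, even without a single spot.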